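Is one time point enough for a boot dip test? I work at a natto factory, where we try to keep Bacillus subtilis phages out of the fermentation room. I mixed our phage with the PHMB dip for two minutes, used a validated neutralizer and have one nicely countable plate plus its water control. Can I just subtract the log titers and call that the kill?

Not yet. PHMB can bunch infectious phages together, and each bunch makes one plaque, inflating apparent kill however good your neutralizer is. Evidence comes from only a few other phages, so check yours. Sample at 0, 2, 10, 20 and 30 minutes and count consecutive tenfold dilutions. Counts should drop tenfold per step, and titers should never recover beyond your water control's variation. Repeated violations mean you should report suspected aggregation and no kill figure. If everything agrees, subtract the logs but say "PFU reduction", since persistent bunches remain possible.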